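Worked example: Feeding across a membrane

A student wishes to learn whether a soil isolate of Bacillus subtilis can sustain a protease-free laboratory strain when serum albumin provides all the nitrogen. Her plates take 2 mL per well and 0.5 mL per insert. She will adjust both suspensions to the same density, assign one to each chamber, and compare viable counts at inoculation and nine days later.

The isolate should receive the 2 mL chamber. Non-producers then form 0.5/2.5, or 20%, of the population, against 80% the other way round. In one Bacillus background on albumin, non-producers cut endpoint yield and the higher share stalls both strains, whether permanently or just for a time. She should anticipate the same risk of a false negative.

Because results differ among laboratories, with some microbial mixtures recovering or overtaking pure producers, she should also vary ratio and albumin concentration and count until growth plateaus. Her rescue test should use the 20% arrangement.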